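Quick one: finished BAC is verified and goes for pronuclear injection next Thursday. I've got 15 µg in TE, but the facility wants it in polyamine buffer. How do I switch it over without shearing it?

Use drop dialysis, which needs almost no pipetting. Follow the facility's recipe if they have one. The usual buffer is 10 mM Tris-HCl pH 7.5, 0.1 mM EDTA, 100 mM NaCl, 30 µM spermine and 70 µM spermidine, made fresh in embryo-grade water and filtered before it meets the DNA.

1. Pour about 30 mL into a Petri dish and float a 0.025 µm mixed cellulose ester membrane on it, shiny side up. Let it wet for five minutes.
2. With a wide-bore tip, place 30 to 50 µL in the centre. A microgram or two is plenty, so keep the rest as backup.
3. Cover and leave undisturbed for two to three hours, then collect the drop slowly. Some volume change is normal.
4. Measure by fluorometry and check an aliquot on a pulsed-field gel, ideally after NotI digestion, looking for sharp bands without smearing.
5. Dilute in the same buffer to the facility's concentration, typically 0.5 to 1 ng/µL for injection.

If your stock is clean and above about 100 ng/µL, simply diluting it a hundredfold or more into the buffer is usually acceptable, as little TE carries over.

Do this by Monday so there is time to repeat it. Store at 4°C, and never vortex, freeze or filter the DNA.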